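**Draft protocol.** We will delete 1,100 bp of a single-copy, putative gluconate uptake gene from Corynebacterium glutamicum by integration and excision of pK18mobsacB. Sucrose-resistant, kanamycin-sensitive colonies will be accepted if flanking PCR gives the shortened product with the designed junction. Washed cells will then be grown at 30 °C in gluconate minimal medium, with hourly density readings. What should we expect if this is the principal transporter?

**Comments.** The acceptance rule certifies one chromosomal site, whereas the prediction concerns a cell with no copy at any site. Whenever a test is narrower than the claim resting on it, material outside its reach can pass undetected.

A true null should grow poorly on gluconate. However, your selection reports only on vector markers, and your primers only on the original locus. A clone expressing the gene from somewhere else could pass and grow almost normally, leading you to reject the right transporter.

In Bacillus subtilis, pMAD deletion sometimes yields clones with the target at a new locus, even from a single-copy parent. This is thinly documented and unexplained, and may not apply to C. glutamicum. Still, a correct junction and vector loss cannot prove that a gene has left the genome, so I would add these steps before measuring growth.

1. Colony-purify several independent candidates, and confirm backbone loss by PCR.
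2. Design two primers wholly within the deleted 1,100 bp, avoiding sequence shared with related permeases.
3. Test each candidate beside parental DNA and a no-template control, and amplify an unrelated locus from the same candidate DNA.
4. Restreak any candidate giving the internal product, retest with fresh DNA, and discard it if the band persists.
5. Use only clones that lack the internal product when all controls work.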